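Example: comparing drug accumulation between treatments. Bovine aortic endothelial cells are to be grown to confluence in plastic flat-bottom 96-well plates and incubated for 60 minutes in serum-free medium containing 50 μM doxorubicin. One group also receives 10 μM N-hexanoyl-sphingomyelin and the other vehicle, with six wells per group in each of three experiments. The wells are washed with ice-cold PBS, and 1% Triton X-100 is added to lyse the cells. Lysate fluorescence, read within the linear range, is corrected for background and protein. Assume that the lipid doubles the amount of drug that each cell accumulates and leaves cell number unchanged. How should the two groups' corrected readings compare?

Let's follow a doxorubicin molecule through the hour. It crosses the plasma membrane and collects in the nucleus or acidic vesicles, and with the lipid present twice as many molecules do so. The dose will eventually harm the cells, but death takes longer than this, and we are told that cell number is unchanged. When the ice-cold PBS arrives, transport and membrane permeation slow sharply. Our molecule is mostly bound or trapped, so a few minutes of washing should lose little from either group.

Could it have stuck to the plastic instead, helped by the lipid? Doxorubicin does adsorb to surfaces, but a confluent monolayer covers the floor, both groups have the same exposed walls, and the washes remove loosely held drug. To inflate the result appreciably, the lipid would have to deposit an extra wash-resistant amount comparable to the cellular content. A zwitterionic lipid at 10 μM offers no strong means of doing that to a drug at 50 μM. A modest shared residue would only pull the ratio slightly towards one, and cell-free wells given each mixture would show its size.

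Now we add Triton. The membranes dissolve, but some of our molecules remain intercalated in DNA, where their fluorescence is quenched. Both groups have the same DNA, detergent and lysis volume, so a similar quenched fraction largely cancels in the ratio. If binding sites began to fill, the extra drug would be brighter and push the ratio upwards, but that qualifies the exact figure more than the comparison. The lipid itself has no fluorophore, and the trace carried over is overwhelmed by detergent.

We should therefore expect the lipid-treated wells to give about twice the corrected fluorescence of the vehicle wells, reflecting the real increase in accumulation per cell.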